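# Keeping chloroplast out of plant 16S libraries

In grapevine crown galls, standard 341F/785R primers amplify mostly chloroplast and some mitochondrial DNA, so nearly all your sequencing goes to the host. A reverse primer with one 3′-terminal mismatch to chloroplast nearly eliminates chloroplast reads, probably by hindering extension. However, proofreading polymerases can remove such mismatches and restore amplification.

1. Align your primers against the host's organelle small-subunit rRNA genes. Replace 785R with a primer ending on a base conserved in bacteria but different in chloroplast.

2. Order it with one phosphorothioate bond between the last two bases, or use non-proofreading Taq. Q5, KAPA HiFi, Phusion, Pfu and Vent all edit 3′ mismatches, and one bond blocks editing by the first three. These precautions work on other templates, although their benefit for chloroplast isn't established.

3. Check coverage against SILVA, allowing up to five mismatches but none in the last five bases. The grapevine design is predicted to miss nearly all Cyanobacteria and to cover notably fewer Chloroflexi, Planctomycetes and Synergistetes.

4. Adapt cycling to your polymerase. With NEBNext High-Fidelity mix, a workable program is 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute.

5. Results differ between labs, so run a pilot before scaling up. Sequence about three extracts and a blank with both standard and modified primers, keeping polymerase and cycling the same. Count chloroplast, mitochondrial and bacterial reads separately. This shows whether the new primer helps, but not why.

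Once the pilot confirms chloroplast suppression, expect roughly a third to nine-tenths of gall reads to be bacterial. Grapevine mitochondrial DNA lacks the mismatch and keeps amplifying. Performance in healthy tissue or other hosts isn't established.

The grapevine suppression is known only with the proofreading NEBNext mix and an apparently unprotected primer. This exception is unexplained and may depend on something that limits editing, such as the mix or cycling program, so do not rely on the mismatch alone.

Keep standard primers if your samples contain little plant DNA, if plastids or the poorly covered phyla are your targets, or if you already get enough bacterial reads. If chloroplast persists with the modified primer, recheck the mismatch, protection and polymerase. If either organelle still limits depth, try C3-spacer blocking primers against its rRNA gene, at or above the 16S primer concentration, although their effectiveness varies. If chloroplast nearly disappears, adopt the modified primer and size the run from your lowest pilot bacterial fraction.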